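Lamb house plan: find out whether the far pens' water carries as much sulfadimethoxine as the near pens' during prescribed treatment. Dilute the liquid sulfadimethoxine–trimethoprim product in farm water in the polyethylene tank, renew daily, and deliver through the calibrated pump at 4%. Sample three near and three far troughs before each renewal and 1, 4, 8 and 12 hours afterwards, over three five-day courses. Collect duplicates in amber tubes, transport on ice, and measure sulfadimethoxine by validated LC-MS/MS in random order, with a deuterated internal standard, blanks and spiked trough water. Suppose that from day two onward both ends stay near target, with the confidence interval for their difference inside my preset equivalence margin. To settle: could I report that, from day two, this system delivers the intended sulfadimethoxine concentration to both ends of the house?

A pump set at 4% requires stock about 25 times as concentrated as the drinking water, so solubility deserves a look. Sulfadimethoxine dissolves more readily under alkaline conditions, and dilution in farm water could shift the pH enough for some to precipitate in the tank. That could leave both ends equally underdosed. However, you are comparing trough concentrations with the target as well as with each other, and substantial precipitation losses would conflict with the result you describe.

Stock could also settle or deteriorate between renewals, while long pipes could delay delivery or adsorb drug. Samples at 1, 4, 8 and 12 hours should catch an early surge or a decline, and the sample before renewal tests the oldest stock after the night. A brief overnight excursion remains possible, but there is little reason to expect an important one when the readings on either side stay near target over three courses. Initial dilution by unmedicated water in the pipes and troughs mainly concerns day one, which your claim excludes.

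Feed debris and saliva could affect the assay, but the deuterated standard and spiked trough water address ion suppression and recovery. Amber tubes and ice limit degradation, which would in any case tend to lower the readings. Trimethoprim has different solubility behaviour and might not travel with the sulfonamide, and lambs may drink different amounts. Those points would matter for claims about the combination, the dose consumed or treatment success, but your statement concerns only sulfadimethoxine concentration in the water.

I would go ahead as planned. If both ends stay near target and the interval for their difference falls within your preset margin, you could report that, from day two, this system delivered the intended sulfadimethoxine concentration to the near and far troughs under the conditions tested. I am quite confident in that reading, because measuring at the troughs leaves little risk of an important delivery failure going unnoticed.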